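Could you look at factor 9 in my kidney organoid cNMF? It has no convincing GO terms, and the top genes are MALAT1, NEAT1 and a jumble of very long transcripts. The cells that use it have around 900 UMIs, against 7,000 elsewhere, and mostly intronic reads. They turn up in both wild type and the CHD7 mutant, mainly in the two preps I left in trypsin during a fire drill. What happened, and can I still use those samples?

Factor 9 almost certainly marks damaged cells or bare nuclei from the long trypsin exposure. When the membrane ruptures, cytoplasmic mRNA escapes and leaves nuclear RNA, which explains MALAT1, NEAT1, the long unspliced transcripts and the low counts. Since it follows the preps in both genotypes, I wouldn't attribute it to CHD7.

The samples are probably usable if enough intact cells remain.

- Plot intronic fraction against UMIs, colored by factor 9 usage, and remove the low-count, high-intron population with the same rule for every sample. A mitochondrial filter can miss it, because bare nuclei have few mitochondrial reads.
- Correct for the spilled RNA with SoupX or CellBender, starting from the raw matrices.
- Check the survivors for dissociation stress (FOS, JUN, EGR1, HSPA1A), and compare cell type proportions with your good preps, since fragile types may have been lost.
- Rerun cNMF after cleanup. The factor should largely disappear.

If the remaining cells mix with their counterparts from the good preps, keep them, and run the pseudobulk genotype comparison with and without those two samples. If they still separate or change your conclusions, drop or repeat them. In either case, base claims about cell type abundance on the undamaged preps.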